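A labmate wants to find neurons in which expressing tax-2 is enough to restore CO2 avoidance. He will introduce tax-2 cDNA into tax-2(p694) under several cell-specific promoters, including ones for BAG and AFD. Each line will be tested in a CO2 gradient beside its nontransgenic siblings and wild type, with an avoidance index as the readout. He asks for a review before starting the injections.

The background is suitable. Treating p694 as a null causes trouble when the question is whether a phase of AFD's calcium response requires tax-2, because the late CO2 rise grows in this allele and disappears from null recordings. His experiment asks where added tax-2 restores behavior. That takes a strong, rescuable defect, which p694 provides, and does not require complete loss of the gene.

He should make several independent lines per construct and confirm expression in the intended cells. Transgenic animals, siblings and wild type should be raised alike and tested together over several days, with oxygen constant across the gradient.

For each plate, he can calculate (worms on the low-CO2 side − worms on the high-CO2 side)/(total counted), so that positive values mean avoidance. A consistent increase over siblings shows that expression in those cells is sufficient to improve avoidance in the p694 background, and wild type shows how complete the rescue is.

I would approve the plan and have him start the injections in p694.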